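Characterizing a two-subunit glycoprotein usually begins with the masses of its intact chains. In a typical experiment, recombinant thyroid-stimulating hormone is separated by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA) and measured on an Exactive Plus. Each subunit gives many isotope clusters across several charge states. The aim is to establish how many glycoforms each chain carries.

Acquire these spectra with All Ion Fragmentation (AIF) at the minimum 10 eV. TFA forms adducts that masquerade as glycoforms, and gentle activation in the collision cell can reduce them from roughly a third to a few percent. Although they are noncovalent, in-source dissociation may make no difference even at 100 V.

Where some subunit overlap is tolerable, also exchange TFA completely for 0.05% difluoroacetic acid (DFA). Expect the combination to leave adducts barely detectable. Half-strength TFA and mixed acids still form them, while 0.1% DFA can cost weak glycoforms.

These expectations rest on limited evidence, so verify them in triplicate:

1. Pick a strong, a medium and a weak glycoform. Sum each one's three tallest isotope peaks over its three strongest charge states, reselected for each condition.
2. Repeat for satellites carrying one to three additions of 113.993 Da (TFA) or 96.002 Da (DFA), and calculate satellite-to-parent ratios.
3. Confirm that AIF does not increase sialic acid loss (291.095 Da).
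4. Count the non-overlapping patterns exceeding a fixed intensity, such as 10,000, in all runs.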